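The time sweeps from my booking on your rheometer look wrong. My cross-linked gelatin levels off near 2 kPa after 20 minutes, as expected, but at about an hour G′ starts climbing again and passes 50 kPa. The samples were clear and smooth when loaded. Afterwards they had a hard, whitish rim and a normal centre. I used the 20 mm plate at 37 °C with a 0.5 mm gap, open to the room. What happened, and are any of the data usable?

Your samples almost certainly dried at the exposed edge. At 37 °C, evaporation turns the rim into a hard skin, and because the outer edge contributes most of the torque, even a narrow crust can give an apparent 50 kPa. Further cross-linking would have stiffened the centre too.

The gelation times and 2 kPa plateau are probably usable. Overlay your replicates and provisionally keep the first 30 to 40 minutes, provided they agree and the plateau is flat. Drying starts before the obvious upturn, so cut earlier if you see drift. Discard the later rise, which can't be reliably corrected.

Next time, trim the sample and immediately cover the whole edge with low-viscosity mineral or silicone oil. A solvent trap containing water also works, and is better if your formulation has oil-soluble ingredients. For runs of several hours, use both. Damp tissue inside a cover, clear of moving parts, makes a reasonable improvised trap.

Run one protected sample for 90 minutes with otherwise identical settings. If it stays near 2 kPa with a soft rim, you have confirmed the cause and validated your early data. If it still climbs, check for gaps in the oil.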